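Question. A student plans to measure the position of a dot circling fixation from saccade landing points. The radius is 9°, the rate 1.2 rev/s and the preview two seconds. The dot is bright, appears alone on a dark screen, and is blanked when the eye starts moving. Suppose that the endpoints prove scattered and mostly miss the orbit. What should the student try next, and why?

Model answer. Confusing the target with something else is the natural first thought, but the dot is alone on the screen. More relevant is that the task demands an aimed response as well as successful tracking. When a response has a narrower working range than perception, a stimulus can be easy to follow and still yield poor measurements.

The rate is within the attentional limit of about 2 rev/s, but the dot travels at 68°/s. Saccades then reach only about two-thirds of the radius and vary more in amplitude. The reason is unsettled, so inward misses shouldn't be reported as misperception. Moving the dot in steps won't cure them, and a stationary marker would make the landing point report the marker.

The student should slow the dot, choosing the ceiling by acceptable gain, the ratio of amplitude to radius. Gain declines long before tracking does, apparently with linear speed. A gain of 0.85 allows roughly 20°/s, so the maximum rate is 20/(2πR). That is 0.35 rev/s at 9°, or 0.8 if the orbit shrinks to 4°. A pilot with stationary dots and speeds bracketing the ceiling, keeping all short saccades, should show whether each observer meets the criterion.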